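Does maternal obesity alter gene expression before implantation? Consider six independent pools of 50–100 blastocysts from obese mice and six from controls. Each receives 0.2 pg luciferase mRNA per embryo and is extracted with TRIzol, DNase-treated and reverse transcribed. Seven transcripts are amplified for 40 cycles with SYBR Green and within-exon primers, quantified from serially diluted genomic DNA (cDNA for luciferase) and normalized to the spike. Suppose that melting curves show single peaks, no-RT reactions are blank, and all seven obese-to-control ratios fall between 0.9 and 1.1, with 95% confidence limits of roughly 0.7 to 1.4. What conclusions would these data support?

Your ratios depend on the two groups being treated alike by each step, so it helps to ask what else those steps do. TRIzol extraction and precipitation lose some RNA, residual phenol can inhibit enzymes, and DNase inactivation can damage RNA. Embryos from obese mothers may carry more lipid, but the amount is tiny beside the organic phase. The luciferase goes through all of this with the embryo RNA, so it corrects shared losses. To hide a real effect, a transcript-specific loss would have to differ by group and nearly cancel that effect, which is implausible across seven genes. Your within-exon primers would amplify surviving genomic DNA, and SYBR Green would report stray products, but the blank no-RT reactions and single melting peaks address both.

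The standards deserve a thought, because genomic DNA may amplify with a different efficiency from embryo cDNA. That could substantially bias absolute copy numbers. However, both groups are read from the same curve, so a constant offset cancels and a slope error only stretches or compresses their difference. As a rough example, if the standards multiply 1.8-fold per cycle and the samples double, a measured ratio of 1.1 is really about 1.12, and a limit of 1.4 becomes about 1.5. No realistic mismatch would turn a twofold change into your result.

The spike also sets the meaning of the measurement. Because you add it per embryo, you measure transcripts per blastocyst. Fewer cells could conceal higher expression per cell, but the two would have to balance closely, so this mainly affects your wording.

You can conclude that maternal obesity produced no detectable change in the per-embryo abundance of these seven transcripts at the blastocyst stage. The intervals argue against decreases beyond about 30% or increases beyond about 40%, while leaving smaller changes possible. That is a sound negative result for this panel, though it does not extend to other genes or earlier stages.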